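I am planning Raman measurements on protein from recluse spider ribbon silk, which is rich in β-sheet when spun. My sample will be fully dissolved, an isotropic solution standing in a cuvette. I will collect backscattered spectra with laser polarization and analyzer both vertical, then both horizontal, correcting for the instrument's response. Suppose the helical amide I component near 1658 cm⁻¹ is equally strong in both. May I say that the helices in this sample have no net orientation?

Yes, you may. An unpolarized helical amide I band is troublesome in intact recluse ribbons, where other helix-associated bands are polarized along the fiber. There the sample has an axis, and a zero could conceal helices that are ordered about it.

Your protein is in an isotropic solution. Its molecules point in all directions, so there is no common axis and no concealed alignment to look for. Equal intensities are just what such a sample should give.

Proceed with the ordinary analysis. Subtract the solvent background, apply your response correction, and fit amide I using the same peak positions, widths and shapes for both spectra. Take the helical peak heights and calculate P = (I_vertical − I_horizontal)/(I_vertical + I_horizontal). Repeat the acquisition a few times to see how much P scatters. You do not need further helix bands or diffraction to support this reading.

If P is zero within that scatter, report that the helices in the solution have no net orientation.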